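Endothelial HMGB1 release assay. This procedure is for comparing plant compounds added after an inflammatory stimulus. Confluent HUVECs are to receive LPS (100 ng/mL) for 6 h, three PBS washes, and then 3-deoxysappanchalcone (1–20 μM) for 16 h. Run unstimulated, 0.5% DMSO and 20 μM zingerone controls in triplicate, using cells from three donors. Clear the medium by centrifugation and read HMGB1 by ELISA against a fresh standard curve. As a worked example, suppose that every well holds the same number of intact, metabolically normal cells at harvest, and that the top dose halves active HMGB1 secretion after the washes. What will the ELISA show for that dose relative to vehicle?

The ELISA responds to all the recognisable HMGB1 in the medium, whatever its source, so I would first ask what you would read with no active secretion at all. Dying cells release HMGB1, and a cytotoxic top dose could hide real inhibition. However, equal numbers of intact, metabolically normal cells leave little room for that here. The washes remove what was released during the LPS period, and centrifugation removes detached cells.

The medium could also contribute, because bovine HMGB1 is almost identical to the human protein and any serum may add a constant background. If that background were a tenth of the vehicle signal, halving secretion would give 55% of vehicle, and if it were a quarter, about 63%. It would have to rival or exceed the secreted amount to obscure the effect seriously. That is unlikely with low-serum medium and a good LPS response, and your unstimulated wells will show whether the baseline is high.

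Finally, the chalcone could mimic inhibition by masking an epitope or interfering with the peroxidase readout. In a sandwich ELISA, though, free compound is washed away before the enzyme step, so its colour and redox activity should matter little. Masking would require it to block antibody recognition of a large share of the HMGB1 at 20 μM or less, and nothing here suggests that. Adding the compound to vehicle-conditioned medium just before the assay would be a simple check for direct interference.

You should therefore see about half as much HMGB1 at 20 μM as in the LPS-treated vehicle wells. The raw ratio may sit slightly above 50% because of background, and should approach 50% once that is subtracted. Under your assumptions, the fall would correctly reflect reduced secretion.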